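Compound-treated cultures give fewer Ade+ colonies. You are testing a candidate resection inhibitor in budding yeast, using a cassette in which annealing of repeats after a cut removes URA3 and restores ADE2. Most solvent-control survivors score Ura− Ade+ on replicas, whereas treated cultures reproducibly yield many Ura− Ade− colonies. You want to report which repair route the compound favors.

The extra class is defined entirely by absent growth, which can occur even with a correctly restored marker. Leave it unassigned. Sequence the cassette in at least 10–20 double negatives per condition from nonselective plates, accepting end joining only where its junction appears. Multiply the double-negative count by the fraction carrying the annealed product, and add that to the Ura− Ade+ count. Check for late annealing with qPCR time courses of both product and cutting. Support for this error comes from a different reporter, so let your sequences decide.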